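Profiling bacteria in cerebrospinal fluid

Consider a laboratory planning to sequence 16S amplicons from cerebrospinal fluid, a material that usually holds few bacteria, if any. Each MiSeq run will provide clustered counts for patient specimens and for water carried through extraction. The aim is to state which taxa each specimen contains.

Minor contaminants appear haphazardly, so a taxon missing from the water may still be one. Amplify one water extract in five separate reactions. A dominant contaminant shared by all provides a scale within each specimen.

Taxa surpassing it are accepted. Those below a locally calibrated fraction, initially one fifth, are discarded, along with some genuine detections. Those in between qualify as likely only when all blanks lack them.

When blanks or specimens offer no such scale, determine bacterial load. If it is low, repeat the PCR and report only consistent taxa that the controls leave unexplained.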